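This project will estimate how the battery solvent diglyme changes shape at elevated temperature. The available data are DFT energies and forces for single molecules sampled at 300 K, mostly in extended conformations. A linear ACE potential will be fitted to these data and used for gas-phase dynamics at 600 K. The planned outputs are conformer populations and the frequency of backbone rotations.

We will fix the one-body terms to isolated-atom energies. Triplet carbon, triplet oxygen and doublet hydrogen will be calculated with the training DFT settings to give E0(Z). The targets will be E_total − Σ_Z N_Z E0(Z), where N_Z counts each element's atoms, and should amount to several negative eV per atom. They will be fitted alongside forces, with no centering or free intercept.

Mean-centering is excluded even if it scores slightly better on held-out frames. Because ACE interactions vanish at separation, it assigns the molecule no net binding, and unsampled rotational barriers can become false wells that would corrupt both outputs.

The basis will include a many-body inner cutoff and a low-degree pair term for repulsion. Smoothness regularization will be tuned against validation errors and DFT torsion and stretch scans extending beyond the training range.

The benefit for hot dynamics is inferred from limited scan evidence, so we will check fresh scans and recompute snapshots from the model's 600 K trajectory. Force errors may roughly double, and hotter training frames will be added if needed.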